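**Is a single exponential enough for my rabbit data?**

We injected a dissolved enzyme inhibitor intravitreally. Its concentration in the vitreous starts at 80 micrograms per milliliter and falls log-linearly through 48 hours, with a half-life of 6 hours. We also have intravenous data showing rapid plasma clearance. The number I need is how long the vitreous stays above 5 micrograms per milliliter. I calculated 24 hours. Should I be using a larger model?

**Best answer:** Your single exponential is enough, and 24 hours is correct.

A larger model becomes useful when you predict plasma concentrations after an intravitreal dose. Drug that has left the vitreous may spend hours in an intermediate stage before appearing in blood, so a direct model can peak too early and too high. That has not been seen consistently across drugs or laboratories, and you would need to check it with blood samples spanning early and late times.

Your threshold is in the vitreous itself, which you measured directly. Any holdup after the drug leaves has no bearing on that curve, so you need neither a transit compartment nor your intravenous parameters.

Use the ordinary calculation:

Time above threshold = half-life × log2(initial concentration/threshold)

For your values, this is 6 × log2(80/5) = 24 hours, or four half-lives. The answer lies within your sampled period, so it involves no extrapolation. Report it with a confidence interval from your regression of log concentration on time.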